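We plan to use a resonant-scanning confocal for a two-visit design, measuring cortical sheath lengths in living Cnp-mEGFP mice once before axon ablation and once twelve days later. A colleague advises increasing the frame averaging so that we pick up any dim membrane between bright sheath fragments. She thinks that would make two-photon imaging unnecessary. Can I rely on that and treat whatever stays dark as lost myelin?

No, extra averaging is a sensible first attempt, but it has not been shown to recover every connection. It reduces noise, which helps weak signal stand out. The suggestion that two-photon sees links that confocal misses rests on sparse, qualitative observations, without confirmation on identical sheaths, so your tuned confocal might be enough.

Because your baseline cannot be retaken, decide using a spare animal. Image a handful of fragmented sheaths and normal neighbors with increased averaging or power. A true link should rise above surrounding background and run as a slender thread along the sheath in single planes. Reject haze and processes that merely cross it.

If threads appear, use those settings at both visits and include the threads in the length. If they do not, view the same sheaths by two-photon, for example at 920 nm with a 20×, 1.0 NA objective. Should that add meaningful length, use two-photon for both visits. Should it add little, keep the resonant scanner and subtract signal-free breaks longer than 1.5 µm.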